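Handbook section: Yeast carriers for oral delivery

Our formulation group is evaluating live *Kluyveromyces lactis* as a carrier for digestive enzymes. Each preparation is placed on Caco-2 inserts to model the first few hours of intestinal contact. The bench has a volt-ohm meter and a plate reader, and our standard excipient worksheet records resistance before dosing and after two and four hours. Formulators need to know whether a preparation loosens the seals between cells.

1. Use resistance only to accept inserts before dosing. Live yeast can boost it for some six hours, perhaps by blanketing the monolayer, so the worksheet could pass a carrier that opens junctions.
2. Base the decision on dye passage. Dose apically with yeast plus 1 mg/mL Lucifer Yellow, which travels between cells, and give controls dye alone.
3. Read the lower chamber at dosing and hourly for a minimum of seven hours (excitation 425 nm, emission 540 nm). Shorter runs can miss slowly accumulating leakage.
4. Express the treated gain in fluorescence as a percentage of the control gain, since intact layers also transmit dye. Reproducible values above 100 show leakage, whatever the meter says.
5. Check viability and ZO-1 staining to distinguish open junctions from dead cells.
6. Compare low and high doses with baker's yeast. The resistance effect is documented for only a few species, and a shared, dose-dependent rise suggests that it applies to ours.
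7. Test secreted material by resistance, using sterile filtrate and pH-matched medium at zero and 90 minutes. Without yeast cells, the meter is appropriate.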